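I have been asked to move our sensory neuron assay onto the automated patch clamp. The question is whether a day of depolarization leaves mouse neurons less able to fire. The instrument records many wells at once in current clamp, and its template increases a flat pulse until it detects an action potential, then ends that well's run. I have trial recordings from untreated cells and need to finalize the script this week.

Automation doesn't change the biology: cells short of sodium current may still manage one onset spike. A ramp gives channels time to inactivate, which should uncover that shortage.

I'll program both waveforms for every well, with 1 s ramps growing by 10 pA to 1 nA, and pilot that ceiling on controls. Steps will continue to fourfold rheobase for spike counts. My main readouts will be ramp rheobase and percentage responding. The quality filter must retain wells that spike only to steps, censored at the ceiling, or it will discard the most affected neurons.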